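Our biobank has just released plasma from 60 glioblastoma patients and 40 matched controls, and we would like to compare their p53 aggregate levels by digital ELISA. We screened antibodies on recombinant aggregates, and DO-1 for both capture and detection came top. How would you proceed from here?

Reopen the choice of detector first. Normal p53 dimers and tetramers also carry repeated DO-1 sites, which probably explains why that pair reads high in healthy plasma. A recombinant screen cannot reveal this and favours the wrong pair.

Retain DO-1 capture and try biotinylated PAb240, which binds a site exposed by unfolding. Run both detectors on at least ten cases and ten identically collected controls. Adopt the one that separates them with controls near the blank, even if its signal is much weaker. Expect that to be PAb240, bearing in mind that unfolded monomers may contribute.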